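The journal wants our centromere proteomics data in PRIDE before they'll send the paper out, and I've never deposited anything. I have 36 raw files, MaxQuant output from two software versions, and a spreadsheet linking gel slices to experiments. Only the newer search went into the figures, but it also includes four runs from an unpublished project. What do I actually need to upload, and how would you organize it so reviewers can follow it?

Upload the raw files behind the paper, the MaxQuant output behind the figures, the FASTA you searched and a sample table. Leave out the older search.

Settle the four unpublished runs first, because they can affect protein grouping, FDR, match between runs and LFQ normalization. If their owner agrees, I would include them, marked as searched together but not analyzed in this paper. That is quickest and matches your figures exactly, but they will become public with the rest. If they must stay confidential, rerun only the paper's files with the same version and settings, then update the figures, expecting small changes. Don't just delete their columns, as the results would no longer be reproducible.

Register for a PRIDE account and download the submission tool. MaxQuant text output normally goes in as a partial submission, which gets a PXD accession and satisfies most journals, but check that yours doesn't require a complete one, with mzIdentML or mzTab results. Mark the instrument files as RAW and the zipped txt folder as SEARCH, and add mqpar.xml and the FASTA. Have the species, instrument, modifications, MaxQuant version and short sample and data processing protocols ready to paste in.

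Keep the raw file names unchanged so that they match the search. Turn your spreadsheet into one row per file, giving the experiment, condition, replicate, gel slice and figure. PRIDE encourages SDRF format for this. Add a short README explaining which output table and filters produced each figure, and check the file list against summary.txt before uploading.

The accession usually takes a few working days, so tell the editor once you have submitted. The dataset stays private, and you will receive reviewer access details. Test these, send them to the editor and put them with the accession in your data availability statement, since the accession alone won't let reviewers in. Release the dataset when the paper is accepted.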